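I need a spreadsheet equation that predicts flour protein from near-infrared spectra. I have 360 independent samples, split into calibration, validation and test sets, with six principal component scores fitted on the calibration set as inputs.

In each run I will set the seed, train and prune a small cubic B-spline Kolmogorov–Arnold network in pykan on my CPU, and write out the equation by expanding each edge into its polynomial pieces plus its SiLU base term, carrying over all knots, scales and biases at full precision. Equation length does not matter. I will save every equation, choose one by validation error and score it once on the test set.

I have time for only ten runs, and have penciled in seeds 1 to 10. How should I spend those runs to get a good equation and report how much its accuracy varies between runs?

The export should cost me no accuracy. Cubic B-splines are piecewise polynomials, and I am keeping the SiLU terms, knots, scales and biases, so the equation is the pruned network written another way. There is no symbolic approximation to spend runs on. Leakage is also covered, since the samples are independent, the components come from calibration data alone, and the test set plays no part in selection.

What matters more is whether I really get ten different runs. Setting a global seed and then building the model works for ordinary PyTorch layers. But pykan's KAN constructor has its own seed argument with a fixed default, and uses it to reset the PyTorch, NumPy and Python generators. If I set my seed beforehand and omit that argument, I expect it to be overwritten. With fixed data on a CPU, I could get the same equation ten times, gain nothing from selection, and report zero variation as though training were perfectly stable.

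The numbers 1 to 10 are themselves fine, since consecutive seeds give effectively unrelated starting weights. They just have to reach the constructor. I am fairly sure of this behavior, and can confirm it for my installed version without any training.

I could divide the runs among different widths, grids or pruning thresholds, but the spread would then mix my choices with chance. Ten runs already give only a rough estimate of variability, and my modest validation set would struggle to separate similar settings.

So I will keep seeds 1 to 10 with the split and settings fixed, passing each as KAN(..., seed=s). Before training, I will confirm that two seeds give different initial spline coefficients. I will then report all ten validation errors with their mean, standard deviation and range, described as variation between training runs on this one split. The equation with the lowest validation error gets the single test evaluation, and that score is the accuracy I will quote for it.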